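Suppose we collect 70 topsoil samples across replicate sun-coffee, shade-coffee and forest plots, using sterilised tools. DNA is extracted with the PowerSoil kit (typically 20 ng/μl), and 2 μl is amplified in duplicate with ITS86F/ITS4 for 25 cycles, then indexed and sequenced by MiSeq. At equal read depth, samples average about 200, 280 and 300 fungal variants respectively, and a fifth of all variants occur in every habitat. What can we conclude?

Fungal DNA from kits, reagents or handling could add variants and make the habitats look more alike, so it is worth weighing against your input. Each reaction receives about 40 ng of soil DNA. Even if only 1% is fungal, that is roughly ten thousand genomes, each with many ITS copies. Trace background would have to be unusually heavy to compete with that, and it could hardly create a habitat-specific gap of 80 to 100 variants.

The shared fraction needs more care. Equal read depth makes the richness comparison fair, but rare fungi are easily missed, so a variant detected in only one habitat is not necessarily confined there. This limits claims about habitat specialists without undermining the main contrast.

Provided the pattern holds across your replicate plots, you can conclude that sun-coffee topsoil has about a third fewer detectable fungal variants per sample than forest, while shade coffee retains richness close to the forest level. Whether 280 really differs from 300 depends on the variation among plots. The fifth found in every habitat is best read as a real shared core. Shade cultivation is therefore associated with richer soil fungal communities than sun cultivation, although you would need to compare composition to say that it preserves the same fungi as forest.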